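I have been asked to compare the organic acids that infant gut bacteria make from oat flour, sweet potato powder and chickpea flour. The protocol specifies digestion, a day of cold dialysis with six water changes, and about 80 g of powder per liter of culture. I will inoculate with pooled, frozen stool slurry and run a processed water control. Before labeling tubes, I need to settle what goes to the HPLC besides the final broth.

Final broth alone will not answer this. Even with all those water changes, such cultures often differ in acids at the very first sample. Taking away the control's final value would overstate a food's extra gain by exactly as much as that food began above the control.

It could even give me the wrong direction. Formate can start high with oat flour and then drop, so a culture could finish above the control while having lost formate. Acetate, lactate and propionate do rise, but I cannot say by how much without knowing where they began.

That means a second set of tubes, one per vessel, filled the moment I inoculate. I will spin 1 mL at 13,000 × g for 5 minutes at 4 °C and keep the supernatant at −80 °C. My first pass will be final minus initial for each acid, followed by subtraction of the control's own change. That gives the balance of production and consumption.

I am doubling the tube count, and my table will show both starting level and net change.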